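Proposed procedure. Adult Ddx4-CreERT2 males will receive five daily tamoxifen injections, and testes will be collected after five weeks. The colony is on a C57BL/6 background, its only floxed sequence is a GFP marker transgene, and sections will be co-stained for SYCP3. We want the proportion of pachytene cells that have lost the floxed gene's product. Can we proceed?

Review. A lone measurement weeks after induction can miss an effect that turnover has removed. With a gene that spermatocytes need, the protein can be gone in days, deficient cells die without replacement, and escapers take over, which forces an early harvest.

For that to happen, losing the product must harm the cell. Spermatocytes and their precursors have no need of GFP, so its loss gives escapers no advantage. The procedure can run as written.

1. Give the five injections and wait five weeks.
2. Identify pachytene cells by SYCP3, using Cre-negative littermates as the reference for GFP staining.
3. Report the GFP-negative proportion for each mouse.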